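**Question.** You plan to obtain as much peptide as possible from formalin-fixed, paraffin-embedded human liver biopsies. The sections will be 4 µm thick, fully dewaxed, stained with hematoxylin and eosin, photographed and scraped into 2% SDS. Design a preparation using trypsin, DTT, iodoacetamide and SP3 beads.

**Model answer.** Paraffin is the obvious concern, but these sections will already be dewaxed.

Less obviously, chemicals applied for one purpose will persist into a procedure with another. Foreign matter can impede reactions and make a good specimen seem poor. Faecal inhibitors, for example, can follow DNA through extraction and conceal a cat's parasites from PCR, and an early solvent wash reduces the problem.

Here the dyes persist. In brain, reduction and alkylation in such a lysate lowers peptide yield by up to 80%, with eosin the likely cause. Liver plausibly suffers too, which would squander the biopsies.

I would therefore put protein clean-up first, as this restores brain yields. After de-crosslinking, bind to beads in 70% acetonitrile and wash twice with 70% ethanol and once with acetonitrile. Resuspend, then apply 10 mM DTT, 20 mM iodoacetamide and trypsin in turn. Compare both orders on spare liver beforehand, looking for a stained-to-unstained yield ratio near one with early clean-up.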